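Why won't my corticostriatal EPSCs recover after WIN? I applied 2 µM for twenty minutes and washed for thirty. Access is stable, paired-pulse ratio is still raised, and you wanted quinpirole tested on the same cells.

The WIN is most likely still in the slice. It's very lipophilic, and thirty minutes of washing rarely reverses that exposure. Stable access and a raised paired-pulse ratio fit continued presynaptic inhibition. CB1-dependent long-term depression is the other possibility, and would look the same.

Quinpirole after that much WIN won't be interpretable, so I'd change the order:

1. Record ten minutes of baseline, then apply 10 µM quinpirole for five to ten minutes.
2. Wash for about fifteen minutes, adding 10 µM sulpiride if recovery is incomplete.
3. Take a new baseline and finish with 1 µM WIN.

To distinguish the two causes, chase WIN with 2 to 5 µM AM251 for twenty to thirty minutes in a couple of cells. Recovery of amplitude and paired-pulse ratio indicates ongoing receptor activation, while persistence suggests long-term depression. I wouldn't use that chase to prepare cells for quinpirole, because D2 inhibition here can itself depend on endocannabinoids acting at CB1.

If WIN must come first and you only need to show sensitivity, try 1 µM for 2 minutes at 10 to 12 ml/min and 32 °C. Such brief pulses can wash out at hippocampal inhibitory synapses but may not here, so verify recovery and include quinpirole-first controls.

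Keep stimulation frequency consistent, since quinpirole's effect depends on it and may be small at low rates. If the sequence outlasts your recordings or quinpirole won't reverse, test the drugs in separate, interleaved slices. Use a fresh slice after every WIN experiment, and flush the lines with ethanol followed by water so that carryover doesn't depress your next baseline.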